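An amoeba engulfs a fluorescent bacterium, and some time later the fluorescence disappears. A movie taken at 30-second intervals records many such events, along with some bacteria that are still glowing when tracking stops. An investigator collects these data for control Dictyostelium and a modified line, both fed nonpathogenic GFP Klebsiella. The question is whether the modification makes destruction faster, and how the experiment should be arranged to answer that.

Each measured lifetime is the difference between two frame times, so it is uncertain by about a frame. The time a modification saves cannot exceed the control's lifetime. Early exponential cells need only 3–5 minutes, so every possible improvement is squeezed into fewer than six to ten frames. Delays face no such bound, which is why a fast control suits a search for defects.

Detecting acceleration therefore calls for a longer control lifetime. Growth to 2–5 × 10⁶ cells/mL can raise the half-life to roughly 17 minutes, or 34 frames, with uptake apparently intact. This step rests on limited observation, so titrate harvest density in your own control and fix the lowest value giving a 15–20 minute median with normal motility and feeding. Because density itself changes the lifetime, both lines must be harvested at that value.

Unfinished tracks give only lower bounds, so censor them in Kaplan–Meier curves starting at engulfment. The area over 0–75 minutes is the mean fluorescent lifetime within that window. Hence 100 × control area / test area exceeds 100 when the modified line is faster. Compute it once per independent experiment, and apply the conclusion to dense cultures only.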